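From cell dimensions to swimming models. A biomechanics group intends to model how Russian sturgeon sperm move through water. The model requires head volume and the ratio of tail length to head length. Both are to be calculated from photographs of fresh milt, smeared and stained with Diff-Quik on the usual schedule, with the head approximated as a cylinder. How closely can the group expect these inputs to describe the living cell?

The calculated volume will be too large. Standard Diff-Quik swells these heads, and the formula magnifies the error: a cylinder's volume is π × width² × length / 4, so any proportional excess in width is squared. The ratio is also unreliable, because the tails do not show clearly. A missed tip lowers its numerator, while any gain in head length raises its denominator. Averaging more identically treated cells corrects neither input.

Adjusting the timing does not solve this. Five-second steps prevent visible swelling at the cost of nearly invisible tails, and one-minute steps swell heads markedly while tails stay faint.

Spermac, used as a complete procedure, makes both structures measurable. Smears receive 5 minutes in the kit's fixative, 15 minutes of air-drying at 37 °C, and 1 minute in each of A, B and C. A tap-water wash follows each stain, and slides are air-dried before imaging. Slight shrinkage is possible, so about 30 cells should be compared, on coded images, with unstained, unactivated cells from the same milt in phase contrast. The model should then be built on the checked Spermac dimensions.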